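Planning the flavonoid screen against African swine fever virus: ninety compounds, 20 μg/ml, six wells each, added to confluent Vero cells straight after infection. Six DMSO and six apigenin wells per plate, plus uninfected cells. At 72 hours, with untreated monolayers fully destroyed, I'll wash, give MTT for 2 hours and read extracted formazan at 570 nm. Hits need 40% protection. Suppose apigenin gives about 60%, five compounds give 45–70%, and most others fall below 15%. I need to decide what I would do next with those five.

What I'm measuring at 570 nm is reduced MTT, which normally reflects living cells still attached after the wash. If none of the compounds protected, I'd expect stripped wells and readings near the infected DMSO controls.

Could something else make the colour? Flavonoids, especially those with catechol or similar groups, can reduce MTT without cells. Here, though, the compound is washed away before the dye goes in, and destroyed monolayers leave little to retain it. Residue would have to generate about half the signal of a healthy monolayer, which seems unlikely unless a compound precipitates heavily or sticks to the plastic. The low readings from most of the library also argue against general interference. Their own yellow colour contributes little at 570 nm. Toxicity could hide protection, but that would cost me hits without explaining these five.

I also wonder about scatter. Even with a rough well-to-well standard deviation of 15 percentage points, a six-well mean has an error of about six points. The hits sit at least 30 points above most compounds, and apigenin shows a usable window. Noise might shuffle their order or move the weakest across the cut-off, but it is unlikely to have created the group.

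I'd take all five forward as probably real protectors. I'd confirm surviving monolayers under the microscope and run fresh dose–response series alongside uninfected cytotoxicity wells, including a washed cell-free well for each compound. Then I'd measure infectious virus yield at non-toxic concentrations, with apigenin as comparator, to establish whether protection reflects reduced replication. Those with the best yield reduction and selectivity would go on to time-of-addition experiments and testing in porcine macrophages.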